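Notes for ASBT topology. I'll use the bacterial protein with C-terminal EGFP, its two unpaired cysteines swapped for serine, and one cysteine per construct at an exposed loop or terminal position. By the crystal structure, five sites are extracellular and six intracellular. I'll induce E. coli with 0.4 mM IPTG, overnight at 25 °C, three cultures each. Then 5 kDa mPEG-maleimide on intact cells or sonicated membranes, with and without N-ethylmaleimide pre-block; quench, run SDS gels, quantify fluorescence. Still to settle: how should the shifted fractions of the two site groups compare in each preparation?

My first question is whether these mutants still represent the protein in the crystal structure. Replacing two unpaired cysteines with serine breaks no disulfide, and exposed loops and termini usually tolerate a cysteine. Reversing the pattern would take altered insertion or extensive misfolding, which is unlikely from such small changes. A mutant could lose transport activity while keeping its topology. Reading fluorescence also favours properly folded fusion, since aggregated fusions tend to be dark.

Next I ask what differs between the preparations besides inner membrane integrity. Intact cells have an outer membrane, which 5 kDa PEG crosses poorly. Labelling then depends on limited leakage in washed, overexpressing cells, so it may be partial and need millimolar reagent and a long incubation. That can shrink the extracellular signal, but cannot reverse the ranking. If every site stayed unshifted, I would suspect this barrier and gently permeabilise the outer membrane. NEM crosses membranes readily, so it checks thiol specificity without showing that PEG had access.

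Sonicated membranes, meanwhile, are a mixture of open fragments and resealed vesicles, often enriched for inside-out ones. Both faces become available across the population, but not necessarily equally. Calculating shifted over total fluorescence within a lane cancels expression and loading differences, but it doesn't cancel this orientation bias or local reactivity. I therefore wouldn't treat the membrane value as a 100% calibration.

In intact cells, I expect the five extracellular sites to show clear, probably incomplete shifts, while the six intracellular sites stay near zero. In sonicated membranes, I expect substantial shifts in both groups, with the extracellular advantage gone and the intracellular sites possibly somewhat higher. NEM should abolish the shifts in both preparations. An intracellular site is thus identified by shifting only after disruption, and an extracellular site by already shifting in intact cells.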